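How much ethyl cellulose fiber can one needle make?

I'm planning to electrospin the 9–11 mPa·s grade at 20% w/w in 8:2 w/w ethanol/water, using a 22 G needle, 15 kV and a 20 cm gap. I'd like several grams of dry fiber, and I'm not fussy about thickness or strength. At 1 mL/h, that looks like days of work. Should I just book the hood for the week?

Your particular recipe spins steadily at 150 mL/h in short runs, giving roughly 4 g of porous, thicker, somewhat weaker fiber in ten minutes. Creeping the feed upward hides this, because the jet can sputter around 10–30 mL/h. Aim the needle down in the hood, near 25 °C and 40% humidity, and run ten minutes each at 1, 30 and 150 mL/h, even if 30 looks awful. Make sure the pump keeps moving. Before booking a week, try this, and attempt a longer fast run if you get a steady jet and separate, bead-free fibers at around 80% yield.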